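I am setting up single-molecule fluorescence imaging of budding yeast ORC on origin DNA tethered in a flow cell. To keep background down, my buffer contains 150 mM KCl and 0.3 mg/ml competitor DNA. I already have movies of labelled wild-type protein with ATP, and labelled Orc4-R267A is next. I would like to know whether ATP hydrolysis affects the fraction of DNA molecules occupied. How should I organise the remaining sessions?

Make wild-type ORC with ATPγS your hydrolysis-suppressed condition, since it binds origins about as well as with ATP. Orc4-R267A looks normal in mild footprinting, but lacks the roughly sevenfold ATP stimulation in gel shifts using your salt and competitor levels. Empty tethers could therefore reflect defective binding and falsely suggest a need for hydrolysis.

That evidence covers one origin, so image both proteins below saturation with ATP, ATPγS and no nucleotide. If mutant occupancy stays low while wild type binds with ATPγS, do not blame lost hydrolysis. Check for slow ATPγS turnover during long sessions.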